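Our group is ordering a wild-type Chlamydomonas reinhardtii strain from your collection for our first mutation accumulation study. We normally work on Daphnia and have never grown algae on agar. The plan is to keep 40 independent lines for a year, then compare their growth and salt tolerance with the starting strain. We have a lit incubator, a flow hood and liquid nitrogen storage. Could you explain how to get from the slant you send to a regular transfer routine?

When the slant arrives, streak a loopful onto TAP medium with 1.5% agar in the hood. Grow at 25°C under roughly 50 to 100 µmol photons/m²/s, expecting colonies in about a week.

Restreak one colony and expand it as your ancestor. Unlike Daphnia, it can be frozen, so cool several vials slowly in 3 to 5% methanol, store them in liquid nitrogen, and test a thaw before starting.

Found 40 lines from its colonies. Every seven days, take the isolated colony nearest a premarked spot, however small, to limit selection. Resuspend the whole colony in liquid TAP and streak from that, since always picking the edge or center might select for growth or stress tolerance, though this is uncertain in algae. Keep previous plates in dim light as backups, and check periodically for bacteria on LB.

Count cells per colony to estimate generations, and freeze the lines quarterly. For the final assays, revive ancestor and lines together.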